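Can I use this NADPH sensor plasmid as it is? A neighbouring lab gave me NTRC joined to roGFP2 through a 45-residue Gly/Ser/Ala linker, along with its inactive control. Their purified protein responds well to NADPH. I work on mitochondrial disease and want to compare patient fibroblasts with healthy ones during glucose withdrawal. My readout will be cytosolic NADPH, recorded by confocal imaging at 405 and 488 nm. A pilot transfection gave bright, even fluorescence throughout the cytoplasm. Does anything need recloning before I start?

Best answer: No, use the plasmid you have. That linker becomes a concern when the sensor must enter mitochondria or chloroplasts. There, 45 residues can prevent accumulation despite a targeting peptide, and you would start with a 30-residue version. Your disease is mitochondrial, but your measurement is cytosolic, so the protein has no import step to fail. The long linker works in the cytosol, and even fluorescence is what you should see.

Go ahead and record the 405/488 nm ratio during glucose withdrawal, with untreated cells imaged over the same period. Finish each run with full reduction by dithiothreitol and full oxidation by peroxide, calibrating patient and healthy cells separately.

Run the inactive control in parallel, after checking that it has the same linker and all four NTRC active-site cysteines changed to serines. It matters because roGFP2 responds to the calibration reagents even when NTRC is dead. A response to altered NADPH supply that appears in the active sensor and is missing from the control is your evidence of sensing.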